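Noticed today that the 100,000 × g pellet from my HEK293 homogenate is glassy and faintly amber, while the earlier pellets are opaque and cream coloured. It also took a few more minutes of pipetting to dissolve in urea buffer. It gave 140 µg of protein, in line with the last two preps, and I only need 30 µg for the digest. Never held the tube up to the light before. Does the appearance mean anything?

That's how a 100,000 × g pellet normally looks. It consists mostly of small membrane vesicles, ribosomes and other large complexes, which pack into a translucent gel and scatter little light. The earlier pellets are opaque because they contain much larger particles, such as nuclei and mitochondria. A faint amber tint is also usual, and is generally put down to haem, flavin and iron-containing proteins.

The tight packing explains the extra pipetting too. With 140 µg, matching your last two preps, there's no sign of lost material, so take your 30 µg for the digest and freeze the rest in aliquots at −80 °C. Just make sure no clear flecks of gel remain before you sample, as they're easy to miss.

Next time, leave the pellet under the urea buffer for 10 to 15 minutes at room temperature before pipetting, and avoid heating it, which promotes carbamylation. Marking the outward side of the tube before the spin also makes a glassy pellet easier to find.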